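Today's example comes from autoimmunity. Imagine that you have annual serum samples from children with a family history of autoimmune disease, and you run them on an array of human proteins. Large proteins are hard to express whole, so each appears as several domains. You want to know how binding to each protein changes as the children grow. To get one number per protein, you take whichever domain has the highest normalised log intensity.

Now picture one domain that is already blazing at the first visit. Perhaps the response has plateaued, or perhaps the scanner can read no higher. The other domains could gain antibody for years without moving your number. Would checking for a change of winner help? It wouldn't, because the winner never changes.

Ask instead whether the domains move together. Within each child, correlate each pair across visits, then average over pairs and children, since short series are noisy. Be suspicious of bright proteins that correlate no better than those near background. Plot their domains and examine the raw intensities.

If you find a flat leader above changing neighbours, add up all the log signals and divide by the number of domains, using the same set every year. Keep the leader in, because it may be your strongest real response. Should the average barely move, show the leader and the rest separately too.

Evidence for this pattern is narrow and comes from bacterial antigens, so let your own plots decide. With a lone unsaturated responder, the maximum remains reasonable.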